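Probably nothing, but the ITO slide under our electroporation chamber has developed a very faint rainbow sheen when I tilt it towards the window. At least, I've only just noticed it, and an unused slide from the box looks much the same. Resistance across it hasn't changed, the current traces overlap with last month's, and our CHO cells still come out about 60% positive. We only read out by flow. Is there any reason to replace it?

No, keep using it. A faint rainbow is normal thin-film interference: the ITO coating is thin enough that reflections from its two surfaces produce colours that shift as you tilt it. The unused slide looks the same, so it has almost certainly always been there, and your steady resistance, current traces and 60% positive cells all say the electrode is working as before.

Replace it if you see brown or grey darkening, flaking or bare patches in the pulsed area, or if the resistance climbs or the current traces drift under the same conditions. Until then, your usual cleaning is all it needs.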